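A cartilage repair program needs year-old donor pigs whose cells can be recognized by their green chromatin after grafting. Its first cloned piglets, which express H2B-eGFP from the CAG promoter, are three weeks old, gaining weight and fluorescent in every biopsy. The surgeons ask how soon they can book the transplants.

Booking should wait. Despite a healthy infancy, these pigs risk severe neurodegeneration at three to five months, probably from excess histone fusion, although that cause is unproven. Arrange veterinary gait checks now and begin a replacement line. Knock an internal ribosome entry site followed by H2B-eGFP into the 3′ untranslated region of one ACTB allele, adding no promoter and leaving actin intact. This roughly halves brightness, leaves ample signal and can yield healthy, fertile adults. Schedule surgery once the new donors are walking normally well past five months.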